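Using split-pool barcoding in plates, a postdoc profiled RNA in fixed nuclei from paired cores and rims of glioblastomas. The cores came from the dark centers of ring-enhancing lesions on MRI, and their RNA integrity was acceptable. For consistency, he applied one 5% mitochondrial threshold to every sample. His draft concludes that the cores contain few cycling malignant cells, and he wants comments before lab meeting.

That conclusion could come from the filter. Glioblastoma cores are commonly necrotic, and death within tissue can raise mitochondrial fractions however the nuclei are barcoded. One strict threshold may therefore strip the cores selectively. He should count losses by region, refilter at about 50% mitochondrial UMIs, and search the recovered clusters for lineage markers, proliferation and copy number changes. Cleaved caspase-3 in adjacent sections would support keeping them, whereas low-complexity clusters without a lineage should go. Because 50% is only a working value, he should report the core-to-rim comparison under both thresholds.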